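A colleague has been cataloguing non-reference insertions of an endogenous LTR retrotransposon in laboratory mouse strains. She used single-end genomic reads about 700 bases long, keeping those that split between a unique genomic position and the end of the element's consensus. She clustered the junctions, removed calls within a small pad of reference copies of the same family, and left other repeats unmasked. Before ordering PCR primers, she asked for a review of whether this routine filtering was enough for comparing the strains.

Review: The filtering is appropriate.

A small pad falls short in two circumstances familiar from Alu calling. One is when a relative of the element is annotated under another class. Alu derives from 7SL RNA, so 7SL loci can supply matching reads while escaping an Alu-only mask. The other is when calls rest on read pairs, since fragments of unusual length can imply insertions hundreds of bases from a reference copy.

Her calls are long single reads crossing LTR junctions. The element has no 7SL ancestry, and there is no distance between mates to misinterpret. Masking 7SL loci would address nothing, and padding by a fragment length would hide real insertions. She should finish as planned.

1. Confirm that the mask includes the family's solo LTRs as well as its complete copies, and that it matches the reference build used for alignment.
2. Keep the pad sized to breakpoint uncertainty, judged from the scatter of junction positions among reads supporting the same site.
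3. Retain the requirement for a unique anchor, and remove duplicate reads before counting support.
4. Join left and right junctions into single events, looking for the short target site duplication where both ends are covered.
5. Score an insertion as absent from a strain only when reads cross the empty site. Record uncovered sites as unknown.
6. Test a random set of calls by PCR, and estimate false discovery as the number refuted divided by the number with an interpretable assay. Use a junction assay where the element is too long to amplify across easily.
7. Test any apparent gene disruptions separately, since a random sample may contain none of them.

No additional mask is needed, and she can order the primers.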